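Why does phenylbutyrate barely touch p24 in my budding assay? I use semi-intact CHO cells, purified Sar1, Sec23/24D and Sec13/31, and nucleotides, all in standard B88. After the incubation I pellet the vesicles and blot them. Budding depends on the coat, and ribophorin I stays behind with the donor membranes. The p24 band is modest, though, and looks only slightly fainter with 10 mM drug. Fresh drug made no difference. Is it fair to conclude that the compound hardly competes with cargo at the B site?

Not yet, because B88 contains roughly 160 mM acetate. The arginines of the B site grip the carboxylate on an export signal or on phenylbutyrate, and they can also grip acetate. Your drug binds with only millimolar affinity and is outnumbered about sixteen to one. That could explain both the modest starting signal and the small response.

Make a tenfold stock of 200 mM HEPES at pH 7.2, 1.1 M KCl and 20 mM MgCl2, and use it at working strength for the reaction. Permeabilized mammalian cells do not need sorbitol to bud in it. Give the cells their last wash and resuspension in this buffer, put all three protein preparations into chloride, and match the drug's sodium with NaCl.

With your cells and coat, expect 10 mM to cut p24 packaging by about half. Include Sec24D L750W to see what total blockade looks like.

Acetate binding is supported by crystal structures, but its strength and its impact on budding are not established. You can test this explanation by running drug and control in each anion with ionic strength held equal.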